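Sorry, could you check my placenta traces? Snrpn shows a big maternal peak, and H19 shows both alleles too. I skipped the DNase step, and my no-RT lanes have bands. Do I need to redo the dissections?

No, you probably don't need new dissections. Bands in the no-RT lanes after skipping DNase point to genomic DNA, which carries both alleles and makes imprinted genes look biallelic. Maternal tissue could explain the maternal Snrpn peak, but it couldn't supply paternal H19, whereas fetal DNA explains both.

Treat your remaining RNA with DNase, for example TURBO DNase for 20 to 30 minutes at 37°C, then remove or inactivate the enzyme as the kit directs. Make fresh cDNA and repeat the PCR with no-RT and water controls, sequencing only when both are blank. Where possible, use primers that span an intron while still covering your SNP.

If the water gives a band, you have PCR contamination, so replace the reagents and set up away from amplified products. If only the no-RT band persists, repeat the digestion with less RNA. Should you run out, re-extract from any frozen tissue with a DNase step.

Clean traces should show essentially paternal Snrpn and maternal H19. If H19 resolves but Snrpn keeps its maternal peak, that is the time to suspect decidua and trim more carefully. Hold off interpreting any candidates from the original cDNA, since the same DNA could have hidden their imprinting.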